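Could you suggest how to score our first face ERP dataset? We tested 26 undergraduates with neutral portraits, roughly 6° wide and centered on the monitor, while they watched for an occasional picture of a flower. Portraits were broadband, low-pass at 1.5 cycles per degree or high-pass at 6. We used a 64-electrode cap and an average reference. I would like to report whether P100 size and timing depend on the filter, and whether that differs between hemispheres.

The natural first move is to pool O1, Oz and O2 and find the maximum. With portraits like yours, however, all three can dip negative for high-pass images just when the other conditions peak. Your maximum could then be a boundary value or a later rebound. I would do this instead.

First, make PO7 and PO8 your measurement sites for every filter.

Second, draw separate grand averages for each filter at those five channels, with topographies near 100 ms. Merging filters can bury the dip, and it may not occur in every lab, so look for yourself. Require a positive peak under all three filters, ignoring which channel gives the best effect.

Third, set a common search range. Begin with 60 to 140 ms and go later if any peak lacks clearance. Labs disagree on whether high-pass peaks lead or lag, and on whether they are bigger or smaller, so accept any order.

Fourth, save the voltage and time of each student's tallest local maximum for each filter and channel. Flag missing peaks, and verify that the rest precede the N170 at P7/P8.

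Finally, test both outcomes with filter and hemisphere as within-participant factors.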